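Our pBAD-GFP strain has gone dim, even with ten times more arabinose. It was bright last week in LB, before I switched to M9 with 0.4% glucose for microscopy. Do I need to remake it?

No, your strain is almost certainly fine. Glucose represses pBAD by lowering cAMP, and the promoter needs cAMP-bound CRP as well as AraC and arabinose to turn on fully. Glucose also reduces expression of the arabinose transporters, so adding more inducer won't overcome it.

Make your M9 with 0.4% glycerol instead. Growth will be slower, so add 0.1 to 0.2% casamino acids if your experiment allows, which contribute little background fluorescence. Keep any supplements the strain requires, such as thiamine for DH5α or leucine for TOP10 and DH10B.

Grow the overnight culture in that same medium with antibiotic so the cells are adapted, dilute about 1:100, and add 0.2% L-arabinose at OD 0.2 to 0.4. Expect good signal within two to four hours. If you have to start from a glucose culture, wash the cells twice and allow for a lag, because carryover delays induction. Put arabinose in your agarose pads for longer imaging sessions, and make sure those are glucose-free too.

To confirm the cause, split one washed culture into M9 glycerol, M9 glucose and LB, all with arabinose, plus an uninduced glycerol control. The induced glycerol and LB cultures should be bright and the other two dim. If LB is dim as well, make fresh arabinose and restreak from your freezer stock on selective plates. Sequence the plasmid only if that fails.

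Be careful about lowering arabinose to tune the brightness afterward. In many strains, intermediate doses give a mixture of bright and dark cells, so a saturating dose for a shorter time usually gives more even images. If the experiment really requires glucose, move GFP to a Tet-inducible or constitutive promoter.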